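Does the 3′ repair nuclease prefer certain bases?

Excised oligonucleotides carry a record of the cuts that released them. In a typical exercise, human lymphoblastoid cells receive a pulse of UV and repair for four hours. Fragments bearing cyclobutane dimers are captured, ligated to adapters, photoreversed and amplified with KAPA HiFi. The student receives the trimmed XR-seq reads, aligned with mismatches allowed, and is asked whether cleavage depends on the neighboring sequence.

An immediate sequence logo would mix enzyme preference with library chemistry. Ligation is incomplete, and a primer can rescue an unligated molecule by pairing with insert bases that look like the start of the 3′ adapter. Once trimmed off, these bases seem to lie just beyond the cut, as though the nuclease had recognized them.

Begin instead with a table containing one row per read length. Record the share of reads followed in the genome, on their own strand, by the adapter's first three bases. Divide this by the share expected from base composition, which would be one in 64 if all four bases were equally common. Affected libraries can exceed expectation tenfold or more at lengths in the low twenties.

Where that pattern appears, set aside every read with the matching flank, regardless of size, and treat background sites identically. No extension can restore the unknown original ends. Where it is absent, no filter is needed.

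Only then draw the logo. Expect little consistent preference, and examine any strong survivor carefully, particularly one resembling the adapter.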